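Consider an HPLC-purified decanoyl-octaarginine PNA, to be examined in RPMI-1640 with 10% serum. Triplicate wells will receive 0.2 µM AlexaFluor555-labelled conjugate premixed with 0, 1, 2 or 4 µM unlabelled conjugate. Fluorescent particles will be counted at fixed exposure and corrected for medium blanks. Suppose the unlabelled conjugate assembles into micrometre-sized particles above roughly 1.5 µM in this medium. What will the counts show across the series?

The corrected counts should be near zero with 0 and 1 µM unlabelled conjugate, rise clearly at 2 µM, and probably be higher again at 4 µM.

Including the tracer, the total concentrations are 0.2, 1.2, 2.2 and 4.2 µM. The first two lie below the assembly threshold, so their fluorescence will be mainly diffuse. The last two exceed it by roughly 0.7 and 2.7 µM, and that excess forms particles. The labelled molecules share the same lipid, peptide and PNA, so they should be incorporated and make the particles visible as bright spots. There will be roughly four times as much assembled material at the highest concentration as at the one below, although counts need not rise fourfold, because particles can grow larger as well as more numerous.

Could the dye itself be creating the particles? AlexaFluor555 is sulfonated and very water-soluble, and it is carried by only about 9% and 5% of the molecules in the two mixtures that assemble. It is also present at 0.2 µM in every test well. Any clumping of the labelled conjugate itself would show in the tracer-only wells, whereas the rise comes as the labelled fraction falls. The dye is therefore not a credible cause of the trend.

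The series will show concentration-dependent assembly, with its onset bracketed between 1 and 2 µM added unlabelled conjugate.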